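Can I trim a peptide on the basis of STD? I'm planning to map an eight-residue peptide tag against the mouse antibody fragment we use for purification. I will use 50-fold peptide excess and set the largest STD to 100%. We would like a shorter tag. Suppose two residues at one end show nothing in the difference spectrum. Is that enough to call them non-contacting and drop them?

No, look at their line shapes first. Protein can broaden a residue's signals into the noise, making STD unmeasurable while the rest yields a plausible map. This is known for human galectin-4 and the internal galactose of linker-bearing lacto-N-neotetraose, even at your excess. How often peptides suffer it isn't established.

Take 1D proton spectra of peptide alone and at 50:1, in the same buffer at the same temperature and field. Switch off the relaxation filter, since it suppresses broad peaks, and overlay them. If particular signals broaden markedly or vanish only with antibody, distrust the entire percentage map. A workable option is then to annotate those protons as probably involved and separately annotate clear STD.

Is that sure to work? You can rely on the point that a lost signal cannot demonstrate absent contact. The qualitative map is an inference, useful for identifying probable participants but unable to rank them. Keep the two residues if they broaden selectively, and try the shorter tag if the lines stay sharp and their STD is still absent.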